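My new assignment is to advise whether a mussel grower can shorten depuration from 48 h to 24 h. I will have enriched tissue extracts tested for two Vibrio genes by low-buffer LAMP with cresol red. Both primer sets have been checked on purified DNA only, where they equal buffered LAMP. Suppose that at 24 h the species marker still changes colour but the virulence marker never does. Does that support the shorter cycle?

It doesn't yet, because those unchanged tubes could contain product. One Vibrio primer set can amplify from spiked, autoclaved shrimp without turning xylenol orange, so I must treat that as a risk in mussels. Neither purified DNA nor my working species marker excludes it. I'll spike target-free mussel in replicate, tenfold from 1 to 10,000 CFU per 2.5 g, process it routinely alongside unspiked controls, and compare each gene's colour limit with qPCR. Since the cycle depends on these negatives, I'll confirm them by qPCR before recommending any change.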